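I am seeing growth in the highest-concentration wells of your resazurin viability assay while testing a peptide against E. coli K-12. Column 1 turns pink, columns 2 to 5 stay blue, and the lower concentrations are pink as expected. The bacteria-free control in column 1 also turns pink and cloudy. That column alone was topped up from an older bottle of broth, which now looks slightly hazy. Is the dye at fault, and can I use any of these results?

The dye is very unlikely to be at fault. The older broth is almost certainly contaminated: it is hazy, it went only into column 1, and the bacteria-free control there turned both pink and cloudy. Resazurin is reduced by most living microbes, so it is reporting a contaminant that tolerates your peptide.

Exclude all of column 1. The remaining columns are usable as a provisional result, provided the growth control is pink, a bacteria-free well containing the good broth stayed blue, and the top-up came after the serial dilution, with no tips shared afterwards. In that case, the provisional MIC is the concentration in column 5. If you diluted onward from column 1 after topping it up, the contaminant may have been carried across, so treat the plate only as a guide to the range. Either way, repeat it before reporting a value.

To confirm the source, incubate a little of the old and fresh broth with resazurin and no added bacteria, and streak each on nutrient or LB agar overnight. Pink colour and colonies from the old broth alone would settle it. Then autoclave and discard that bottle. If the fresh broth also turns pink, test a newly prepared, filter-sterilised dye solution, since the stock itself can become contaminated.

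For the repeat, use one batch of fresh broth throughout, an inoculum of about 5 × 10⁵ CFU/mL, and three replicate rows. Include a growth control, broth with dye alone, and the highest peptide concentration with broth and dye but no bacteria. If only that last control turns cloudy or pink, streak it: colonies point to a contaminated peptide stock, while no growth suggests precipitation or a reaction with the dye.

It helps to dispense broth into single-use aliquots and incubate one overnight beforehand, because a lightly contaminated bottle can still look perfectly clear.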